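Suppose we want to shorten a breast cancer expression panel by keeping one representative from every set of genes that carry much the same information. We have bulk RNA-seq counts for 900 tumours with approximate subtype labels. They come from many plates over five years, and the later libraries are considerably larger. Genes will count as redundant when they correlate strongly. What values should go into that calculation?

Start with how a count responds to library size L. As a simple model, let a gene's log count equal its biological signal plus b log L. Dividing by L leaves (b − 1) log L, which vanishes only when b = 1. Many genes in tumours depart from that. A faster-rising gene keeps a positive trend, and a flat gene gains a negative one.

Two such leftovers contribute (b₁ − 1)(b₂ − 1) Var(log L) to a covariance. This is the likely reason that scaled cohorts like ours show false correlations and miss real ones, although L may stand in for other batch differences. We could discard informative genes and retain redundant ones, even with a clean PCA plot.

We therefore need gene-specific coefficients. Write the samples-by-genes log counts as Y = biology + Wα + noise, where W holds unwanted factors and α holds each gene's response. RUV-III estimates both.

1. Build samples that should agree biologically. Average each subtype within every plate holding at least two or three of its tumours, and treat these averages as replicates across plates. Rough labels suffice.
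2. Where a plate holds at least 12 of a subtype, we can add a pair comprising the averages of its three largest and three smallest libraries. If purity variation is unwanted, similarly pair each subtype's three purest and three least pure tumours cohort-wide.
3. Subtract each replicate set's mean. Shared biology largely cancels, so the leading k singular directions of the remainder estimate α.
4. Choose control genes with unwanted variation but little biology. Regress each tumour's centred control values on the matching columns of α to estimate W.
5. Calculate Y − Wα for several values of k. Keep one at which genes' Spearman correlations with raw library size shrink and subtype differences survive.

We then group genes and choose the panel's representatives using that corrected matrix.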